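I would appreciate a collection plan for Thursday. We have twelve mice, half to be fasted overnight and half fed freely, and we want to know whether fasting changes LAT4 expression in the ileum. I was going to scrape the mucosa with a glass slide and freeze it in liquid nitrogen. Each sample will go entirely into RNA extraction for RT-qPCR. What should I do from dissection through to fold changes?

Go ahead and scrape. Scraping becomes a concern when you need to blot a fragile membrane protein such as LAT4, which can be badly degraded, probably because damaged cells mix with digestive proteases. That job calls for washing the gut and detaching villi with cold EDTA. Your samples are all for RNA, so proteolysis of LAT4 cannot affect your readout. Your priority is limiting RNase activity, and rapid scraping and freezing serves that well.

1. Set out labeled RNase-free tubes, clean slides, ice-cold PBS and liquid nitrogen beforehand. Alternate fasted and fed mice within a short window so that time of day does not bias the comparison.
2. Remove the same length of ileum from each animal, measured from the cecum, and flush it with cold PBS.
3. Open it on a chilled plate and scrape off the mucosa with even pressure. Freeze the material immediately and keep it at −80°C.
4. Homogenize it directly in a guanidinium-based lysis reagent without letting it thaw first. Extract the RNA according to the supplier's instructions, and include a DNase treatment.
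5. Check concentration, purity and integrity, making sure that quality is similar between groups.
6. Reverse-transcribe equal amounts of RNA, including controls without reverse transcriptase.
7. Amplify Slc43a2, which encodes LAT4, alongside at least two reference genes. Run technical replicates and no-template controls, and check primer efficiencies. Confirm that your references are stable, since fasting can shift common housekeeping transcripts.
8. For each mouse, subtract the mean reference Ct from the Slc43a2 Ct to obtain ΔCt. Subtract the fed group's mean ΔCt to obtain ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt).

Compare the groups' ΔCt values with Welch's t-test, counting each mouse once, and report the fold change with its confidence interval. Describe the result as a change in mucosal transcript abundance, since protein levels need not follow it.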